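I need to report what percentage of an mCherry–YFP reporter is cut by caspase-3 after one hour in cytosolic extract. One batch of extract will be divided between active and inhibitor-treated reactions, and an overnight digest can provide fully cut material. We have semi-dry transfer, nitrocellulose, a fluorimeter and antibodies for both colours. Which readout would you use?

Differences in reporter expression needn't trouble you, as every reaction comes from one batch.

What matters is whether your readout sets two different molecules against each other. A percentage made that way inherits any difference in how readily they are detected. If you set free mCherry against the intact reporter, a poorly detected fragment would make vigorous caspase activity look marginal.

That can happen on anti-mCherry blots, where estimates may fall five- to ninefold below those from the YFP half. The evidence is modest, and poor transfer is suspected but untested.

I would use FRET loss, scaled from the inhibited reaction to the fully cut one. Back it up by blotting equal amounts with each antibody and calculating the fractions separately. Include the inhibited and fully cut samples, and divide the latter's product signal by the former's precursor signal to obtain k. Correct each lane as product/(product + k × precursor), and quote the plain mCherry ratio as cleavage only if k is near 1.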